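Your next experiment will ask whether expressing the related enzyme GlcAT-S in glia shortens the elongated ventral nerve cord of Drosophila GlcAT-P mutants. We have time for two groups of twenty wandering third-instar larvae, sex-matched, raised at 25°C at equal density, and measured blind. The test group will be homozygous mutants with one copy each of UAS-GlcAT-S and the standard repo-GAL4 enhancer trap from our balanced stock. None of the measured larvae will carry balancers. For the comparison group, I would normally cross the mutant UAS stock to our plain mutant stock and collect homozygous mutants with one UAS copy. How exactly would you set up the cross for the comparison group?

I get only one comparison group, so it should share whichever part of the test genotype is most likely to change cord length without GlcAT-S being expressed. The usual cross matches the UAS insertion but leaves the driver in the test group alone.

That driver does more than switch on UAS. It is an insertion at repo, which is required for glial differentiation, and as I recall it is homozygous lethal and behaves as a repo allele, which fits with our keeping it balanced. It also fills glia with GAL4. Glia help shape the cord and ensheath the growing nerves, so a copy that is harmless in normal flies could plausibly modify an already stretched cord. Against a UAS-only group, any shortening from this would look like rescue, and any lengthening could hide one.

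What do I lose by matching the driver instead? The UAS insertion could disrupt a neighbouring gene, but it is heterozygous, and I have no reason to link its site to cord length. It could leak, but enough leak to rescue would still reflect GlcAT-S activity, although it would weaken the claim that glia are responsible. Both worry me less than altering a glial regulator in the very cells I am testing. Balancers are absent from the measured larvae, and sex, temperature, density and scoring are already handled.

The unmatched driver is the larger risk, so I will change the comparison to driver-only. I will cross virgins from the balanced stock carrying the GlcAT-P mutation and repo-GAL4 to males from the plain mutant stock, using virgins from that same driver stock with mutant UAS males for the test cross so that maternal contributions match. From the comparison cross I will collect twenty non-balancer larvae, homozygous mutant with one repo-GAL4 copy and no UAS.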